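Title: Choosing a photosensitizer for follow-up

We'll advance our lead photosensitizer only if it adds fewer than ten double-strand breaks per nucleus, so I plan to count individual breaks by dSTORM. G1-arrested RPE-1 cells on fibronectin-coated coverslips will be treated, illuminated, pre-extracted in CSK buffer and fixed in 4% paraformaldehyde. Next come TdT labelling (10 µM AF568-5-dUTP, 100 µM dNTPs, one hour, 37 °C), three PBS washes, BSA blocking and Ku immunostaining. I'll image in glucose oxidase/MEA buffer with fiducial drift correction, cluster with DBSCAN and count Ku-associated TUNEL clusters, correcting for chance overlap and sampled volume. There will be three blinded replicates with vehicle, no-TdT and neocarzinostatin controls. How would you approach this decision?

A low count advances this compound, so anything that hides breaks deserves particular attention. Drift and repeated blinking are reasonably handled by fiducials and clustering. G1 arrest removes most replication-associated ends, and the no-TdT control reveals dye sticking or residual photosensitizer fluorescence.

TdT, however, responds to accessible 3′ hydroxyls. Some ends will be unavailable, making any count a lower bound. Are even the available ones labelled completely? Nothing here tests that, since neocarzinostatin can give a convincing signal with many breaks missed.

The answer comes from limited experimental evidence and cannot be calculated. A one-hour reaction rich in natural dNTPs suffices for apoptosis but loses individual breaks, apparently because TdT adds the bulky nucleotide slowly and builds some tails without it. The loss is poorly quantified, but it could pass a damaging compound.

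I would first reverse the ratio to 50 µM dye-dUTP and 10 µM total dNTPs, and extend labelling to about 12 hours at 37 °C. Check with matched neocarzinostatin samples that counts plateau and no-TdT background stays low, then advance the lead only if it falls well below ten.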